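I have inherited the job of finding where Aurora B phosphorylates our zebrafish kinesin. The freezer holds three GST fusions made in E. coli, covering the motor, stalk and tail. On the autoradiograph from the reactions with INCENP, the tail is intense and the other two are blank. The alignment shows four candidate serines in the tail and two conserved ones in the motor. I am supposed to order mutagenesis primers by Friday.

Ordering only tail primers would be premature. A motor made in bacteria may misfold and hide a serine that would label efficiently in a shorter piece. I don't know how often that happens, but I can check here. I'll clone about 120 residues around the motor pair, cutting in loops and keeping flanking residues, and assay that beside the whole motor with a kinase-dead control. If either labels reproducibly, both serines go into mutagenesis, however intense the tail is. Since trimming can expose buried residues, I'll also need evidence from native protein.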